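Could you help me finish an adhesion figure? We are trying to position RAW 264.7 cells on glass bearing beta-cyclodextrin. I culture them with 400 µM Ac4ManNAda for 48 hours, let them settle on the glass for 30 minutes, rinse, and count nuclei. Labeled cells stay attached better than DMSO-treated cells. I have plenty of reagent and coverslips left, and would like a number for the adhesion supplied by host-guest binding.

Put the same labeled suspension on glass with and without cyclodextrin, and subtract the fraction retained without it from the fraction retained with it. That is your recognition estimate. Confirm it on cyclodextrin glass preblocked with amantadine, expecting substantial but possibly incomplete loss because the blocker can dissociate.

Your DMSO comparison can exaggerate binding because labeling activates these cells and makes them stickier even on ordinary dishes. Expect higher CD11b, with CD86 and F-actin comparable to a lipopolysaccharide response, but no nitric oxide. Estimate this contribution as labeled minus DMSO cell retention on unmodified glass.

Next, treat separate cultures with vehicle, Ac4ManNAda, amantadine or adamantanecarboxylic acid (up to 800 µM), ManNAc (2 mM), Ac4ManNAc (400 µM), or lipopolysaccharide (100 ng/mL, 24 hours). Report CD11b, CD86 and phalloidin as treated over vehicle fluorescence. Partial activation by the soluble tags, with none from the sugars, would point to adamantane. Do keep Ac4ManNAc and assay your reagent for endotoxin, since neither acetylation nor contamination has been excluded as a contributor.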